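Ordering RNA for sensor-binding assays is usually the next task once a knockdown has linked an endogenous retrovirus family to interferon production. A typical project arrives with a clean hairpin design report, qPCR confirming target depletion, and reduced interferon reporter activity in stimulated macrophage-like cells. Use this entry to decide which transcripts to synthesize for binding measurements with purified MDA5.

1. Before ordering, list about five other retroviral families that your cells express or induce, including distant relatives. The knockdown may have lowered them too, perhaps by weakening interferon or NF-κB activity at their promoters. Design reports cannot detect this. The effect is not well established, so check it locally.
2. Measure these families alongside the target for each hairpin, before and after stimulation. Use primers that cannot amplify the target, plus no-reverse-transcriptase controls, because cross-amplification can mimic a drop and genomic DNA can conceal one.
3. Convert the results to remaining fractions with 2^(−ΔΔCt), using reference genes and non-targeting cells. Treat a family as unchanged only if its confidence interval excludes an important loss, since a nonsignificant difference may just be imprecise.
4. Keep every family that fell as a candidate. The intended target may start the response while others provide most of the ligand, so ordering it alone could waste the binding work.
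5. Prioritize candidates by double-stranded RNA immunoprecipitation relative to input, because total abundance does not show which transcripts form duplexes.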